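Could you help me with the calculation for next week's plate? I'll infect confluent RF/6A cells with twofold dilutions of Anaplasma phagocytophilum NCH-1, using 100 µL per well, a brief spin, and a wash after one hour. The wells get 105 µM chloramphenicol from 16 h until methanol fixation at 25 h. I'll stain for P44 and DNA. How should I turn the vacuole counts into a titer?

Use your counts directly. Next-day titers come out low when vacuoles are allowed to discharge their bacteria, which starts around 18 h in this system. Your chloramphenicol is present from 16 h, so the original vacuoles stay full and no second round begins.

Choose dilutions where counts halve at each step and fall below 50 per 40× field. Average the double-positive vacuoles across four fields. Multiply that mean by the ratio of well area to field area and by the fold dilution, then divide by 0.1 mL. Report the answer as vacuole-forming units per mL.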